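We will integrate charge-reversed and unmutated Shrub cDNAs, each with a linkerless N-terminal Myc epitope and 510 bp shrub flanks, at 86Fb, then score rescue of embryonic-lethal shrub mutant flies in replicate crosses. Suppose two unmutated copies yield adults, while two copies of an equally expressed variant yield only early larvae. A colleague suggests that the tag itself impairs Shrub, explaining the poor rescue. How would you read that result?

The result would indicate that the charge reversal severely impairs Shrub function in the fly. The tag does not account for the poor rescue.

The colleague's suggestion is reasonable in principle, because ESCRT-III proteins can be sensitive to tagging. However, if the Myc epitope were damaging enough to prevent rescue, the unmutated construct should fail too. It carries the same linkerless tag and, at the same copy number, takes otherwise doomed embryos to adulthood. Any mild cost of the tag is borne by both proteins, so it still takes the charge reversal to turn survival into early larval death. The shared flanks and 86Fb landing site, together with equal expression, likewise remove dosage and position as explanations.

Provided the replicate crosses agree, the conclusion is that the native charge at the mutated positions is important for Shrub's essential developmental role. Survival to early larval stages, beyond the embryonic death of the mutant, suggests that the variant retains some activity. Untagged constructs are not needed to support this comparison.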